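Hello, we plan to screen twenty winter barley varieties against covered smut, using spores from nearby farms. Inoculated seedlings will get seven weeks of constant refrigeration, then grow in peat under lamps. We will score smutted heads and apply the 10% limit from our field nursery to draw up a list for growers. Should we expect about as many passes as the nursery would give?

You are carrying a threshold from natural conditions into manufactured ones. That often overstates susceptibility, because an organism's defences depend on its surroundings and upbringing. Even bacteria do this. Targocil arrests Staphylococcus aureus in broth, but in serum it can fail to hold down the wall polymer whose export it blocks. The reason is unknown.

With your growth room standing in for broth, I would suspect fewer passes, and some good varieties missing from your list. That is only a suspicion for barley smut. In common bunt of wheat, however, lines below 10% in the field can exceed it after long chilling and indoor growth, probably owing to the cold.

Sow all twenty varieties in the nursery too, with the same spore batch and a susceptible check, in at least two randomized blocks over two seasons. Compare each variety's verdict between settings, since a similar ranking can conceal different passes. Base the list on the field results, and mark indoor-only failures as unconfirmed.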